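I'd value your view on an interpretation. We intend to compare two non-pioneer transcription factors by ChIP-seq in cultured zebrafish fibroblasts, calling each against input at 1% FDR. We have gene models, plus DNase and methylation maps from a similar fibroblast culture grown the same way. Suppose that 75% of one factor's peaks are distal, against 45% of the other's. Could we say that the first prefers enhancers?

You'd be comparing the makeup of two lists on the assumption that equal cutoffs give equal reliability. A cutoff controls only the chance errors that its model describes. Lists with the same nominal rate can hold very different shares of unconfirmable entries, and if these favour one class, they shift the proportions.

For factors that depend on open DNA, significant peaks in closed chromatin can exceed a quarter of the total, with the share varying widely between factors. For unexplained reasons, they tend to be distal and to fail validation. I can only suspect this in your fish cells, but it could create the entire enhancer preference.

Make the comparison using only DNase-overlapping peaks. Apply the similar culture's map identically to both factors, with a 250 bp window at each peak's maximum. For each factor, test about twelve random kept peaks, twelve removed peaks and twelve open non-peak regions by qPCR in two separate ChIPs. Only the first group should regularly show twofold enrichment. Claim a distal preference if that holds and the gap survives filtering.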